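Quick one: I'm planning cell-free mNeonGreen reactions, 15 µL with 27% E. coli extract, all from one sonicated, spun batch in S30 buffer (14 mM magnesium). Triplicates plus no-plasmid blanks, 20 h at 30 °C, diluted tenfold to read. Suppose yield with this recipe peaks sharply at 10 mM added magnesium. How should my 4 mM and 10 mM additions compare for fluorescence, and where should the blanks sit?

Your extract brings some magnesium with it, so it is worth checking whether that moves the comparison. At 27% of the reaction, 14 mM buffer contributes roughly 3.8 mM, making your 4 and 10 mM additions about 7.8 and 13.8 mM in total, before binding to nucleotides and other components. That would matter if the optimum were quoted as total magnesium, or if you changed the extract fraction or batch. Here the peak is defined as added magnesium for this very recipe, and every reaction gets the same extract, so the carry-in is already accounted for. Your 4 mM condition remains 6 mM below a sharp optimum.

The other question is whether fluorescence will follow yield. mNeonGreen matures quickly relative to a 20-hour incubation, and after tenfold dilution the two conditions differ by only 0.6 mM magnesium, which should have no appreciable effect on its brightness. Detector saturation could compress the difference, but setting the gain on the diluted 10 mM samples takes care of that.

Expect the 10 mM reactions to be clearly brighter than the 4 mM reactions, plausibly by severalfold or more, although the exact ratio depends on how steep the peak is. The 4 mM wells could be only modestly above background if translation is poorly supported there. The no-plasmid blanks should sit lowest, at the small background from extract, reagents and plate, and should be about the same at both magnesium levels. Dilute them tenfold like the samples and subtract them before taking the ratio.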